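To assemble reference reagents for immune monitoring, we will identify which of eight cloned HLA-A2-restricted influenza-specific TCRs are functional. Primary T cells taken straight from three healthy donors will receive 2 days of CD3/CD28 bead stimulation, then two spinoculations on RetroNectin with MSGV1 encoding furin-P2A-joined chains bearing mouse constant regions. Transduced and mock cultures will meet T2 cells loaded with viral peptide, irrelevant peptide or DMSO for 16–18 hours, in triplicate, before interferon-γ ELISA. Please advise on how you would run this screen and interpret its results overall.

One concern is that introduced chains could pair with endogenous chains, diluting the intended receptor. To cause a false negative, this would have to remove most correctly paired TCR. Mouse constant regions pair preferentially with each other and compete well for human CD3, while P2A linkage supplies both chains together. Peptide-loaded T2 cells also present abundant antigen, so residual mispairing is unlikely to hide a useful receptor or create the same peptide specificity in three donors.

Donor background is the other consideration. HLA-A2-positive donors may have influenza memory cells, and A2-negative donors may react against T2 cells. Bead stimulation does not selectively enrich either population, so transduced cells should greatly outnumber them. Mock cultures with viral peptide reveal memory responses, while irrelevant peptide and DMSO reveal alloreactivity.

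The screen can run as planned. Spinoculate on days two and three, expand in IL-2, remove the beads and rest the cells before testing at roughly day ten. Stain for mouse TCRβ and CD8 to establish expression. Pulse T2 cells with about 1 µM peptide, wash, and coculture at roughly 1:1. Reasonable criteria for a functional TCR are interferon-γ above about 200 pg/mL and several times both its own control-target values and the mock response to viral peptide, consistently across donors. A negative with poor expression needs repeat transduction, whereas a well-expressed negative is nonfunctional against that peptide under these conditions. Positives are functional, peptide-specific receptors, which peptide titration can then rank for use as reference reagents.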